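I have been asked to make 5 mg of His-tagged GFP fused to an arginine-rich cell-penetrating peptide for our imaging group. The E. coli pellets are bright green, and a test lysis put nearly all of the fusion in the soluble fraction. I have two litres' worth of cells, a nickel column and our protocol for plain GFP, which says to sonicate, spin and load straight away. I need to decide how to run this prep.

Soluble does not mean it will bind. Cationic fusions often run through nickel, possibly because the tag is masked, so hurrying could still lose much of mine. Before spinning, I'll bring the lysate to 0.2% sarkosyl (N-lauroylsarcosine) and mix it gently for 15–18 hours at room temperature. Then I'll clarify, load, wash, elute with imidazole containing 0.2% sarkosyl, and dialyze. That should improve capture and purity without unfolding GFP. Few proteins have been tested this way, so I'll leave one portion untreated, blot both flow-throughs and compare brightness per mole.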